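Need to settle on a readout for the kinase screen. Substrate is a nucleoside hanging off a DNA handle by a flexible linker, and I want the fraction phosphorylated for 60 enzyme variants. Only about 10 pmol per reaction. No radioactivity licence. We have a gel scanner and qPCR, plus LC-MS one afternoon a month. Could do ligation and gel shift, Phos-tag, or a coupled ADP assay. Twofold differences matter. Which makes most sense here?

I'd use ligation and gel shift, provided the kinase makes a 5′ phosphate. Only phosphorylated substrate can ligate, and the ratio of shifted to unshifted bands gives a fraction independent of loading. About 1 pmol per lane is plenty with a fluorescent handle.

Heat-kill the kinase, then add roughly twofold splint and threefold tag over substrate, and ligate overnight at 16 to 20 °C with T4 DNA ligase in slight molar excess before urea PAGE. Keep ATP at or below 33 µM, counting kinase carryover, since more can strand the adenylated intermediate. A tethered nucleotide is an awkward ligase substrate, so first test a few splints using fully phosphorylated material. For a hexaethylene glycol linker, start with two unpaired Ts opposite it, which match its reach. Avoid longer A runs, which stack and probably hold the junction too far away.

Ligation may not reach completion and varies with the tethered base, so calibrate with 0, 10, 25, 50 and 100% phosphorylated mixtures in kinase buffer. Run variants in duplicate at matched enzyme concentrations, with wild type and no-enzyme controls on each gel. Aim for 10 to 50% conversion, ideally at two time points, because saturation hides twofold differences. Use your LC-MS afternoon to verify the standard and the best hits.

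Phos-tag is the fallback if ligation stays poor, though resolving one extra phosphate on DNA takes optimisation and a short handle. I'd skip the ADP assay, since background ATP hydrolysis can swamp a few picomoles of turnover. Reading the ligation by qPCR only helps if conversion is too low to see on a gel, as twofold is just one cycle.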